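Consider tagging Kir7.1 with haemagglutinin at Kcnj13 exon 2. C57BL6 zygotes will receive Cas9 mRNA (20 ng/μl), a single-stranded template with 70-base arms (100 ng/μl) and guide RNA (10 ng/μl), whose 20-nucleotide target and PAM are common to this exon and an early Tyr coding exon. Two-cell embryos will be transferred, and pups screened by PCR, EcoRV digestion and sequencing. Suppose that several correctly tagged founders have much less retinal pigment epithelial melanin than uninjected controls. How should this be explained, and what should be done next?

Kir7.1 is expressed in the retinal pigment epithelium, so it is tempting to infer that the tag disturbs the channel and thereby pigmentation. However, Cas9 recognises only the target sequence and PAM, and both are also present in Tyr. That site should be cut with broadly similar efficiency. Without a matching repair template, it will usually acquire indels, and frameshifts in an early coding exon will eliminate tyrosinase, which is essential for melanin synthesis.

Pigment loss requires both Tyr alleles to be disabled in a cell, but this is common with an efficient guide in zygotes. Correctly tagged founders are also selected for having had active Cas9. Editing after the first division would give patchy pigmentation, while early biallelic disruption would give albinism. Screening Kcnj13 reveals none of this, and uninjected controls lack both edits, so they cannot distinguish the causes.

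The likeliest explanation is therefore Tyr disruption, and the phenotype should not be attributed to tagged Kir7.1. Check for white or patchy coats and pale eyes, then sequence the Tyr site in tagged founders and untagged injected littermates, allowing for mosaicism and large deletions. Pigment loss should track Tyr damage regardless of the tag.

The cleanest remedy is to repeat the targeting with a guide unique to Kcnj13. Alternatively, cross founders to wild-type C57BL/6 and select tagged descendants with two sequence-verified intact Tyr alleles. The genes are unlinked, but this may take two generations, and a black coat does not exclude a carrier. Reassess pigmentation and channel function in that line.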